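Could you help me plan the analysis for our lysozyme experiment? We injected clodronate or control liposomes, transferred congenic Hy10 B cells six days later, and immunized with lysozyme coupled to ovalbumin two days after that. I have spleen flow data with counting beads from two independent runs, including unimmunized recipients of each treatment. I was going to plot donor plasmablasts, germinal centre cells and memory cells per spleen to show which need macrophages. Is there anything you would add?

I would change the main figure so that it shows each donor subset relative to total B cells in that mouse's spleen. Clodronate can remove much of the B cell compartment, and your eight-day gap does not guarantee recovery. If the compartment were a quarter of its usual size and donors followed it, an unaffected subset would look fourfold down and a twofold defect would look eightfold. Here is how I would proceed.

1. Start with bead-based lymphocyte and B cell totals for each treatment, and give any loss its own panel. Make sure your B cell gate captures CD138-positive cells that have turned down CD19, or you will discard plasmablasts.

2. If the totals have dropped, build your main comparison on 100 × subset events ÷ total B cell events. Should the Hy10 cells have expanded into a large share of the gate, use only host B cells underneath.

3. Let your unimmunized mice validate that choice, since you transferred after dosing. Comparable Hy10 frequencies mean you can go ahead. Comparable Hy10 numbers amid fewer host cells mean the ratio would artificially boost the clodronate group, and your original plot is the right one. If neither is comparable, scale each responding count by dividing it by the mean unimmunized Hy10 count from the same treatment.

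4. Calculate how the Hy10 population splits, in percentages, among the three fates. General loss should preserve that split.

5. Run the statistics on logged normalized values with run as a block, and show every mouse, with the totals and the split alongside.

I would claim a selective effect only for a fate that is down after normalization and also within the Hy10 population. Keep the counts for describing total output, or as your main readout if cellularity is unchanged.

The evidence here is slim and other groups' results are inconsistent, so trust your own controls over my expectation.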